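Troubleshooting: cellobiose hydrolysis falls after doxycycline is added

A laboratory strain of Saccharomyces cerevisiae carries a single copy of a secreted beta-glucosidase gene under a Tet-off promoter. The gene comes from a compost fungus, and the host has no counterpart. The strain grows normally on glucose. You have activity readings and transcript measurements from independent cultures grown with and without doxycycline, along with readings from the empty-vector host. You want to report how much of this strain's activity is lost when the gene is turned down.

Compare the treated and untreated cultures directly.

That comparison can mislead when a regulatable promoter has replaced the promoter of one of the organism's own genes. The untreated strain has then lost native regulation, and perhaps an allele, so it may be partly defective despite normal growth and transcript level. Such a strain has to be measured against wild type and a native-promoter add-back.

Here the gene is foreign. No host promoter was replaced, and there is no normal level of this gene's function that the untreated yeast could fall short of. The untreated strain is the right reference, and an add-back would have nothing to restore.

1. Pair each treated culture with the untreated culture from the same starter. Confirm that they were harvested at a similar growth stage, after enough time for previously made enzyme to be diluted.

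2. Check that the assay readings lie in the linear range, and express activity per unit of biomass.

3. Subtract the empty-vector background measured in the matching medium.

4. Use the transcript measurements to confirm repression, and check that the doxycycline dose largely spared growth.

5. Call the untreated activity U and the repressed activity R. Calculate R/U for each pair. The fraction of activity lost is 1 − R/U.

6. Report the average ratio with a confidence interval across independent cultures, and confirm the result in a second transformant.

State the dose and duration of treatment with the result. Some activity may remain because repression is incomplete or because the enzyme is stable, so a remainder does not by itself point to a second enzyme. The ratio answers the question you asked, which is how much repression changes this strain.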